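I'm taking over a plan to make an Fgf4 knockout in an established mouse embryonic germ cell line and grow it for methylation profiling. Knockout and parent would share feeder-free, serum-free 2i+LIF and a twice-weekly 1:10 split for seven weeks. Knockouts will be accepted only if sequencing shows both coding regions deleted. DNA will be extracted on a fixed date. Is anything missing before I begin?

The familiar fear is a leaky knockout, which deleting both coding regions rules out.

The weaker point is the single calendar for two genotypes, with nobody counting cells. A factor that seems optional over a few days may matter over weeks in defined medium, and a culture diluted faster than it grows dwindles. I could lose the knockout, or compare methylation after very different numbers of divisions.

Mouse ES cells lacking Fgf4 can proliferate severely more slowly in prolonged serum-free 2i+LIF, despite the MEK inhibitor. There is no established explanation, so extending this to germ cell lines is a guess that needs testing.

I'll add a pilot of the same length, plotting cumulative doublings with and without serum, and never splitting more thinly than the measured expansion. If serum helps, I'll follow the ES cell recipe of fibronectin and 2i+LIF with 10% fetal bovine serum. Since serum could influence methylation, the parent will get it too, and both will come out of it at least one day before harvest.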